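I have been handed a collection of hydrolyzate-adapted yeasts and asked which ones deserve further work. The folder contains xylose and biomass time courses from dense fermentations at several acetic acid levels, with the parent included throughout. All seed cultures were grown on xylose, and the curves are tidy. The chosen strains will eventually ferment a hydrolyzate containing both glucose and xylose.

Curves like these come from pitching so many cells that little new growth occurs, so uptake largely reflects the enzymes the cells brought along or can make under stress. These cells arrived already induced. In our hydrolyzate they will consume glucose first and then have to induce xylose metabolism with acid present. If adaptation improved that transition, nothing in this folder would reveal it.

I therefore need two seeds per strain, parent included, identical except for glucose or xylose. I will harvest at the same stage with sugar remaining, wash, and pitch equally. For each, I will divide xylose consumed by elapsed time and mean biomass, using one window that runs from pitching until before any flask runs dry of xylose.

That gives me two rankings against the parent, which I will not pool without testing for a strain × preculture interaction. Evidence for reversals is limited, so I must see whether mine disagree. If they do, the glucose-grown order governs this project, though I will keep the xylose-grown leaders for low-glucose uses.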